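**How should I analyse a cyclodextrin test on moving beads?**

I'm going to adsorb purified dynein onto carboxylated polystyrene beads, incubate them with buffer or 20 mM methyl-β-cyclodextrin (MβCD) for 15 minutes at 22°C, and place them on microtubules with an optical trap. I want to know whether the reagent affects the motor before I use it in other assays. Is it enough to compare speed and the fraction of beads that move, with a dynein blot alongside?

**Best answer:** Yes, that comparison suits your experiment.

The case that needs extra care is MβCD treatment of purified late phagosomes. There, extraction can remove about half of the recruiter Rab7 and reduce transport while dynein stays on the membrane in a less clustered arrangement. Findings vary among labs, so anyone working with those organelles should check the two proteins separately. Your dynein, however, is adsorbed straight onto plastic. There is no membrane to extract cholesterol from and no Rab7 to lose, so the ordinary analysis applies.

1. Coat one batch of beads and split it, so that both arms begin with the same motor density. Choose a coating at which some beads fail to move, since a saturated coating can hide partial inhibition.

2. Incubate the two halves side by side, then wash them identically into motility buffer with the same ATP concentration.

3. Hold each bead over a microtubule for a fixed time. Decide beforehand what counts as movement, and score the samples blind.

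4. Divide the number of moving beads by the number tested to get the motile fraction. Measure speed from runs with the trap switched off.

5. Blot equal numbers of washed beads for dynein, keeping the bands within the linear range.

6. Repeat with independently coated batches, and report the paired differences with confidence intervals.

Expect the treated beads to move normally, because this exposure spares dynein's basic movement. If motility does fall, the blot tells you where to look. A weaker band points to motor coming off the beads, whereas an unchanged band points to impaired activity.

If speed and motile fraction match the buffer control, conclude that MβCD does not detectably inhibit the motor itself under these conditions, and go on to your other assays.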